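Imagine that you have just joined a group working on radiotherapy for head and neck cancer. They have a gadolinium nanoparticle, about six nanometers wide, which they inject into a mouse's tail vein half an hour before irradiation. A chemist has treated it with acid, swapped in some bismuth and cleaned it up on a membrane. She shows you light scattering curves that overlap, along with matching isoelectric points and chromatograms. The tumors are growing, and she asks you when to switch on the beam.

Measure a new time course, and switch on the beam when the blood and nearby tissues have largely cleared but the tumor remains rich in particles. Her overlapping curves cannot tell you when that will be.

Why not? Kidney filtration drops steeply at around six to eight nanometers. If her cleanup lost the smallest particles, what remains may circulate for many more hours. Light scattering weights each particle by the sixth power of its diameter, so it barely notices that loss.

Begin by sizing old and new together using Taylor dispersion, with ICP-MS as your detector. Fit the trace as a sum of Gaussians so that fragments are counted separately. For each component, write D = r²t/(24σ²). Here r is the capillary's radius, t the mean elution time, and σ² the variance in time. The diameter is then kT/(3πηD), with kT the thermal energy and η the viscosity.

Now comes the part you must do even if the sizes match. Inject each particle at its treatment dose in your tumor model. Take at least three mice per particle at half an hour, one hour, four hours, one day and one week. Measure both metals in blood, tumor, kidneys, liver, spleen and everything in the radiation field. If the blood clears between two samples, add another between them.

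You will be tempted by the top of the tumor curve. Look at the blood first, because particles still circulating can amplify the dose in healthy tissue too.

Next, see whether tissues contain the metal ratio you injected. That suggests stability, though it cannot prove it. If the liver takes up more, examine its enzymes and histology. And if the two schedules differ, add groups with identical timing before you praise the bismuth.

The evidence here is narrow, and the size explanation is still a hypothesis, so let your own curves choose the hour.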